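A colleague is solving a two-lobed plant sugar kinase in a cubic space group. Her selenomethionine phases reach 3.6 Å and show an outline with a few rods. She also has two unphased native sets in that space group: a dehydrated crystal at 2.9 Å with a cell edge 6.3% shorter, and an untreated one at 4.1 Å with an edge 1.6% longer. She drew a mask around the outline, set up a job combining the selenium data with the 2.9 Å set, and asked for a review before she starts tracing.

Average with the 4.1 Å crystal first, refining a near-identity operator. Averaging needs matching density inside the mask, and the dehydrated crystal has lost nearly a fifth of its volume, which may have twisted the lobes beyond what one rigid operator can correct. The 1.6% difference can supply phase information with less risk. Once connectivity improves, cut out each lobe's density and use the pieces as separate molecular-replacement models against the 2.9 Å data. Evidence for this order is thin, so compare both partners' maps for new secondary structure.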